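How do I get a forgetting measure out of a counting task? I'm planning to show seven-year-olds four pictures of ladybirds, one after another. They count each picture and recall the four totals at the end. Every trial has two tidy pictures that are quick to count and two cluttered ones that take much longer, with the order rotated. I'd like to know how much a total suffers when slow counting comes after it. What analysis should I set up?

Most people would first group the totals by how many slow pictures followed, perhaps within each position. The catch is that your groups would contain different kinds of total. A first total followed by two cluttered pictures always comes from a tidy picture, whereas one followed by just one always comes from a cluttered picture.

In self-paced arithmetic, children of 7 to 11 remember results of long sums worse than results of short ones, so giving easy results the longer waits can conceal forgetting. That cost can't be assumed for counting, but you should check for it.

Compare tidy and cluttered totals in fourth place, scoring against the child's own count. A cluttered deficit there can't come from later counting, though the earlier pictures also differ. Equal recall there wouldn't settle the other places.

Next, predict recall from position, the total's own picture type and the number of cluttered pictures afterwards, all in one model. Run it again without own picture type, and take a smaller forgetting estimate as a sign of masking.

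Since you're still planning, choose tidy or cluttered by a separate coin toss for each slot, and report both effects from the full model.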